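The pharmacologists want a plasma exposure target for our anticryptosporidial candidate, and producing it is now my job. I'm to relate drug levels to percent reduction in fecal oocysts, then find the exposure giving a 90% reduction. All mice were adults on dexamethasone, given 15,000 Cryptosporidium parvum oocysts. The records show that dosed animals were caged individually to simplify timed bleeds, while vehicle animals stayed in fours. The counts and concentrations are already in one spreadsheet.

Every percentage I calculate will depend on the vehicle baseline, and that baseline comes from differently housed mice. Isolation alone can lower output by something like an order of magnitude and leave a sizable minority undetectable. That could mimic my entire 90% reduction, making the exposure target far too low.

I can't fix this with a correction factor. The housing effect's magnitude is thinly documented, its influence on drug response is untested, and here housing coincides with being dosed. I'll look for matching singly housed controls to gauge the problem, but I won't issue a target from this sheet.

For the repeat, I'll request four mice per cage at every dose, including vehicle, with cages randomized from one shipment. Marked mice will leave their groups only for bleeds and roughly ten minutes of pellet collection. A pilot in fours will tell me how many cages I need. Once I've confirmed dependable control shedding, I'll fit each mouse's log(mean count + 1) against exposure, including nonshedders and a random cage effect.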